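Is a channel insensitive to a drug if it ignores that drug at rest? A mutant of the force sensor PIEZO1 can give no resting calcium response to Yoda1, yet show fully prolonged currents when stretched with the drug present. Force possibly uncovers another binding site. Some effects, then, can be seen only under load.

**Exercise**

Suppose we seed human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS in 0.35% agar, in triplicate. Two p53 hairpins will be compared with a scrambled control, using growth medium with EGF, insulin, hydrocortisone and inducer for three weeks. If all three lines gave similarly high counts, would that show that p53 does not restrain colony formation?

**Solution**

The claim is general, but the cells are tested only in plenty, where a safeguard against hardship may have nothing to do. Fully fed cells resemble the unstretched channel, and knockdown resembles the apparently useless drug. We would risk underestimating p53.

Continuous EGF, insulin and hydrocortisone can let these cells form colonies with p53 intact, possibly by removing the stress that engages it. Equal counts therefore cannot settle the question.

Wash the cells and plate them with inducer, leaving all three supplements out of both layers and the overlay. Restore them on day 3, feed every two to three days with fresh inducer, and count at three weeks beside continuously supplemented wells. Expect fewer control colonies and a clear knockdown advantage. Report this as p53-dependent colony formation after transient supplement deprivation.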